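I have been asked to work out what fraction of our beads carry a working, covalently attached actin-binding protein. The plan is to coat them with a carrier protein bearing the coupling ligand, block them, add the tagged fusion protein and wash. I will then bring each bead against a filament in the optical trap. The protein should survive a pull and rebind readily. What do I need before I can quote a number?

I can't equate binding with anchoring. Blocked beads exposed to such a fusion can bind once even without the ligand, though how often is unknown. I therefore need ligand-free beads given the full fusion and identical washes. Tag-only or no-protein controls would miss adsorbed active protein. After each first event, I'll keep testing for about ten usual rebinding intervals. If ligand-free beads bind once while coupled beads repeat, requiring two events is workable, although not proven to improve counts. In that case I'll use it and report the fraction both ways.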